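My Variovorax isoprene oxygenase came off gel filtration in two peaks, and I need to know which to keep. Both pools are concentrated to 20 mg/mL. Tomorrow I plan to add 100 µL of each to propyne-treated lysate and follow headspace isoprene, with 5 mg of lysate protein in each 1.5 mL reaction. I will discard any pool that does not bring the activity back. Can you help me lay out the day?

Cut that addition to 25 µL and bracket it. This delivers 0.5 mg, or 0.1 mg per mg of lysate protein. You proposed four times as much, and 2.5 times can already prevent rescue, so you could discard good enzyme. The likely reason is that extra oxygenase soaks up scarce coupling protein. The best ratio is not firmly established, so test 0.125, 0.25, 0.5 and 1 mg from each pool in matched volumes.

In the morning, treat the lysate for 15 minutes with 1% propyne, 5 mM NADH and 5 mM DTT at pH 7, then replace the headspace. Prepare controls containing buffer, inhibited lysate, and mock-treated lysate with and without 1 mg of each pool to detect suppression.

Add 200 ppmv isoprene, equilibrate at 30 °C, start with NADH and sample every 3 minutes for 15 minutes. Compare pools by (rescued rate − inhibited rate) / mg wherever the response is proportional.

Retry a silent pool with less protein or with equimolar ferredoxin and coupling protein. Then check its iron and γ subunit, which the earlier peak may lack.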